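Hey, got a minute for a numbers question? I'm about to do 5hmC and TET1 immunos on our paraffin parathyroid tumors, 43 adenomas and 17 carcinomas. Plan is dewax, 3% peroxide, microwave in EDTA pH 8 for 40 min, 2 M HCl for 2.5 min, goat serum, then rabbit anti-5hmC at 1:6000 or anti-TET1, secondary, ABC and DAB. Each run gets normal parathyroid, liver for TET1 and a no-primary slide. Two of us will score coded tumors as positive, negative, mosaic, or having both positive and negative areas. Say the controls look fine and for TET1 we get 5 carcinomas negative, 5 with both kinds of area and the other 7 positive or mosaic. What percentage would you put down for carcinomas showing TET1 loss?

The denominator is the 17 carcinomas. Five negative tumors give 29%, and five with both positive and negative areas add another 29%. What needs weighing is whether those blank areas represent tumor cells lacking TET1 staining.

Carcinomas often contain fibrous bands and invade neighboring tissue, so an unstained region might not be tumor at all. However, fibrosis, fat, thyroid and necrosis are usually easy to recognize on a counterstained section or adjacent H&E. Both scorers would have to make the same basic mistake in several cases to alter the picture substantially, which is unlikely.

Poor preservation is harder to exclude, because control tissues on other slides cannot vouch for each block. Each miscalled case would move the estimate by about six percentage points, and roughly three would be needed to bring it down to 40%. An occasional miscall is plausible, but nothing described suggests widespread damage. Fixation artefacts tend to produce edge-to-center gradients with poor nuclear detail, which can be noticed during scoring. Retained staining in neighboring non-tumor cells, including on the 5hmC section, would give further reassurance.

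The HCl step, which exposes 5hmC in DNA, could also weaken a protein epitope. Yet the normal parathyroid and liver receive the same brief treatment and stain properly, and seven carcinomas retain signal. General destruction of the TET1 epitope therefore does not explain the pattern.

The figure to put down is 59% (10 of 17) showing complete or regional loss of TET1 staining, comprising 29% (5 of 17) complete and 29% (5 of 17) regional loss. State that mosaic tumors were grouped with the positives, since counting scattered negative cells as loss would be a different definition. With only 17 cases, the 95% confidence interval is roughly 33% to 82%, so the counts should accompany the percentage.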